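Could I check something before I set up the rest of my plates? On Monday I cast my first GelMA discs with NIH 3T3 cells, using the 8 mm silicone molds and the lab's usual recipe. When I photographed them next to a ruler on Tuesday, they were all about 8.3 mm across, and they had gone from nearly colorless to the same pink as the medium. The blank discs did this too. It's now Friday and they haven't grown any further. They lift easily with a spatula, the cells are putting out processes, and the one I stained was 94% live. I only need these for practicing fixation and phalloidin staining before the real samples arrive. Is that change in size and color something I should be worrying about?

No, both changes are normal, so go ahead and set up the rest of your plates. GelMA takes up a little liquid after curing and usually settles within a day. Going from 8 to 8.3 mm is only about 4%, and the pink is phenol red from the medium diffusing in, which is why the blanks did the same. Discs that lift easily, with spreading cells and 94% viability, are just what you want.

For the staining practice, allow longer than you would for coverslips, because reagents have to diffuse through the gel. A good starting point is to rinse in PBS, fix in 4% paraformaldehyde for 30 minutes at room temperature, and wash three times for 10 minutes. Permeabilize in 0.1 to 0.3% Triton X-100 for 20 to 30 minutes, then block in 1% BSA for an hour. Stain with phalloidin at the supplier's dilution for two hours at room temperature or overnight at 4 °C in the dark, add DAPI for the last 30 minutes, and wash thoroughly. The pink will fade during the washes.

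Use methanol-free fixative, since methanol spoils phalloidin binding, and image each disc in a drop of PBS on coverslip glass. It is worth cutting one stained disc in half to check that the stain reached the middle, so you can adjust the timing before the real samples arrive.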